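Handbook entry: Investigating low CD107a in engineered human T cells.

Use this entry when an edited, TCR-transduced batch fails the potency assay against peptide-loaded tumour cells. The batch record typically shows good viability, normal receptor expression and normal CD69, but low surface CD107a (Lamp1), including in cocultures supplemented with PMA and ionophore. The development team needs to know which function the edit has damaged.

1. Leave the cause open. The drugs bypass TCR signalling, but strong degranulation still requires integrin-mediated contact.

2. Read CD107a and CD69 after 90 minutes with medium, drugs (10 ng/mL PMA, 1 µM A23187), targets, or both. Subtract drugs-only CD107a from the combined value. Selective loss of this increment suggests faulty contact. Weak drugs-only release suggests faulty secretion, provided reference cells clearly exceed background.

3. Include 10 µg/mL LFA-1-blocking antibody and an isotype control. The evidence is mostly murine and varies between laboratories, so check that it applies to your donors. Stain targets for ICAM-1, since other integrins may serve without it.

4. Mix differently labelled T cells and targets 1:1, spin at 100 × g, incubate, and resuspend in 2% paraformaldehyde. Divide double-positive events by all T cell events, so that unattached cells count.

5. Compare peptide-MHC beads with beads also carrying ICAM-1. A missing boost implicates LFA-1, so follow with ICAM-1 adhesion and DNA tension probes to separate binding from pulling.

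6. Investigate granule machinery once contact proves intact.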